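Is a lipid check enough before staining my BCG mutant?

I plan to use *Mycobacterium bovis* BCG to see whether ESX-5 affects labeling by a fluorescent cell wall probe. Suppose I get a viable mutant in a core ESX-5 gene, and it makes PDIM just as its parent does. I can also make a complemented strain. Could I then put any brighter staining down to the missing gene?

Not yet. In *M. tuberculosis*, limited evidence shows that PDIM-positive ESX-5 core mutants can remain hypersensitive to ampicillin plus clavulanic acid after complementation, possibly through a leak. Treat that as a risk in BCG. Verify that complementation restores secretion, then spot parent, mutant and complemented strain on 7H10 with and without both drugs. Try 30 µg/ml each, adjusting so that the parent grows and a known leaky control fails. If the complemented strain stays hypersensitive, treat the background as defective and sequence or rebuild. Credit the gene only with staining changes that complementation reverses.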